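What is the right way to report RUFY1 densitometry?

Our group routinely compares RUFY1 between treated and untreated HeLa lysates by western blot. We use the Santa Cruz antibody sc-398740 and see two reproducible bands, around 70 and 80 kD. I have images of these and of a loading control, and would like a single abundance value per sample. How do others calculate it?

Use the 80 kD band by itself, and present it as the long isoform of RUFY1. The smaller band looks like the short isoform, but in HeLa samples probed with sc-398740 it does not respond to RUFY1 knockdown. Treat it as cross-reactivity.

For each sample, subtract local background from the upper band, keeping the smaller band out of both regions. Divide by the background-corrected loading control, then express that value relative to the untreated mean from the same membrane. Poorly separated bands call for a longer run.

Summing would shrink your effects. When an unchanging contaminant makes up a fraction f of the control sum, you observe (1 − f) × true fold change + f. Extra replicates will not remove that bias.

The evidence is narrow, so confirm the pattern with your own knockdown. Other antibodies may detect genuine 70 kD RUFY1, and summing is fine when both bands vanish on depletion. The long form dominates in HeLa, whereas measuring it alone in HEK293T would miss roughly half the total.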